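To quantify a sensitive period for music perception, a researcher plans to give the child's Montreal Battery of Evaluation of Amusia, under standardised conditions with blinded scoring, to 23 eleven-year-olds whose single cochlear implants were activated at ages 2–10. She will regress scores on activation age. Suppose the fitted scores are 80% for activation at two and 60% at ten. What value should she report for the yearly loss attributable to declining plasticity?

The fitted line falls by 20 percentage points over eight years, which is 2.5 points for each year of later activation. The question is what else changes along that line.

Because every child is tested at eleven, activation age and implant experience always add up to eleven. The child activated at two has had nine years of listening, while the child activated at ten has had one. A loss of 2.5 points per year of delay is therefore exactly the same fit as a gain of 2.5 points per year of use. Adding experience as a covariate cannot help, since the two variables are perfectly collinear, and recruiting more eleven-year-olds won't help either.

Could experience account for much of the 20 points? It could if performance levels off only after several years, and that is plausible for children learning to interpret an implant's signal. It would be negligible only if music scores reached their plateau within about a year, which these data cannot establish. Declining plasticity may well be real, but the same line could arise with none.

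Children implanted late may also differ in their hearing histories. Many have had progressive loss or useful acoustic hearing, which can help music perception and mask a cost of delay. So the slope is not even a secure upper limit on the plasticity effect.

She should report no value for the yearly loss attributable to declining plasticity, because this design cannot identify one. She can report that, among eleven-year-olds, scores were 2.5 percentage points lower per year of later activation, with its confidence interval, stating that each such year is also one year less of implant use. To separate the two, she needs to vary age at testing, ideally by following children until their scores plateau, and to compare them at matched durations of use, with age norms from hearing children and records of hearing before implantation.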